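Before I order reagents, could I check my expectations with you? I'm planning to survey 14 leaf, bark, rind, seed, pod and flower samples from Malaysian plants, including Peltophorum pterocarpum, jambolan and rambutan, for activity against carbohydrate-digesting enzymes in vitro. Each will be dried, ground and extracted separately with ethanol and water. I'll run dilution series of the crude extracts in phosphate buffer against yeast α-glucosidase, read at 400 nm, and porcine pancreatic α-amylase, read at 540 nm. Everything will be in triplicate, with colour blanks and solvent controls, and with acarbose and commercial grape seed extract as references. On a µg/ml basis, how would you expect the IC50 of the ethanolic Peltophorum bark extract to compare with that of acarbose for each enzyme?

Ethanol should carry much of the bark's phenolic material, including tannins, into the extract, leaving most polysaccharide and protein behind. Some may precipitate in buffer, but that would understate potency per weighed microgram. The dissolved fraction then meets the enzyme, where tannins could bind non-specifically. This may contribute substantially, but it is still lost enzyme activity, so the IC50 comparison stands. Claiming a specific inhibitor would require further evidence, such as activity surviving added albumin.

The products must then become colour. Glucosidase releases p-nitrophenol, read at 400 nm, while amylase releases reducing sugars, presumably detected with dinitrosalicylate at 540 nm. Phenolics can darken in alkali, and extracted sugars can reduce the reagent. Both would hide inhibition, but blanks taken through the same development steps should remove most of this background at the low concentrations needed.

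The reference largely decides the comparison, because acarbose inhibits yeast glucosidase poorly but pancreatic amylase well. Against α-glucosidase, the bark extract should have a far lower IC50, roughly 0.1–10 µg/ml versus hundreds or more for acarbose. Against α-amylase, the two should be much closer, probably within about tenfold, at roughly a few to tens of µg/ml, with their order needing measurement. The yeast advantage would not establish superiority against mammalian intestinal glucosidases.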